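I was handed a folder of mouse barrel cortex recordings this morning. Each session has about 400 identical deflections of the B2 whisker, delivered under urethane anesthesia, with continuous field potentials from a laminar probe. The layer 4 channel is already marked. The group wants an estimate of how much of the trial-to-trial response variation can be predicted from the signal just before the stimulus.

I need onset level and a synchronization ratio, so the first question is whether the usual 1–5 Hz numerator suits these data. It loses information in awake mice, probably because quiet and active waking differ up to about 20 Hz. These mice were under urethane. Slow fluctuations under anesthesia are what the convention was built for, so I will use it.

I will reserve 30% of each session's trials and reduce the first 25 ms of the layer 4 response, less its onset voltage, to two principal components. Level will be the average over the final 10 ms before the stimulus minus the average from 1000 to 200 ms before it. The ratio will be 1–5 Hz power over 1–50 Hz power in the preceding two seconds. I must check that no filter has smeared the response into those windows.

Then I will fit the component weights from the two predictors, calculate variance explained on the reserved trials, and confirm that shuffling removes it. My report will state the band and the anesthetic beside the score.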